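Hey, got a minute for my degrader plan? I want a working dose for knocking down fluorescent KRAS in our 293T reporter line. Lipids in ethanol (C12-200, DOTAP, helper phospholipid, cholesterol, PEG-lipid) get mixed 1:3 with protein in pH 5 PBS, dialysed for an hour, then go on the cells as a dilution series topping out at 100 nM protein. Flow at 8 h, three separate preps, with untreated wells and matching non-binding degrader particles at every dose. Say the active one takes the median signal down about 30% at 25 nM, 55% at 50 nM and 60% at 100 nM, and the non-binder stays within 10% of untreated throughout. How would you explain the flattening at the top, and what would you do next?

Doubling the dose from 25 to 50 nM adds 25 percentage points of knockdown, while the next doubling adds only five, so something other than the applied dose is becoming limiting.

Cationic lipids can damage membranes, and dying cells can lose fluorescence. To explain this curve, however, that damage would have to remove over half the signal, whereas matched non-binding particles, carrying the same lipids and residual ethanol, change it by no more than 10%. Toxicity is therefore an unlikely explanation, and a viability dye with cell counts would suffice to check tolerability.

Excess degrader could also begin to lose efficiency if it separately occupies the target and the ubiquitination machinery. There is no reversal here, though, and only a fraction of delivered protein escapes endosomes, so nothing calls for that explanation.

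The likeliest reading is real, binding-dependent knockdown approaching its 8-hour ceiling. Uptake or endosomal escape may be saturating, or degradation may be nearing a balance with continuing reporter synthesis. Autofluorescence also contributes to the remaining 40% unless subtracted. A sensible working dose is 50 nM, which gives nearly the full effect with half the lipid. The next step is to compare the existing histograms with parental cells: a persistent bright population would suggest uneven delivery, while a uniform partial shift would suggest a kinetic limit. A 4 to 24 hour time course at 50 and 100 nM, with a KRAS immunoblot, would then confirm protein loss and show whether waiting deepens it.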